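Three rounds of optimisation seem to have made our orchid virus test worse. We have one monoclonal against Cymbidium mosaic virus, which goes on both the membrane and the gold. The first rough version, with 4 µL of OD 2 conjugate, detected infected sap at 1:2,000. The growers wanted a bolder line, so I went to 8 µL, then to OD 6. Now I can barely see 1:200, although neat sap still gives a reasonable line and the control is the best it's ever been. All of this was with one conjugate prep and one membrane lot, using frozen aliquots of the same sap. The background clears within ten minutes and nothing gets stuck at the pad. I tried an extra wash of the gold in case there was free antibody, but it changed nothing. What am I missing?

You're probably coating the virus so thoroughly that the membrane can't catch it. Both antibodies compete for the same epitope, and you now add six times more gold, which binds first. Dilute virus gets smothered, even by washed conjugate, while neat sap leaves sites free. The control simply reflects more gold.

1. Confirm by running 1:2,000 sap first, chasing with buffer, then adding your current conjugate. The line should return.
2. For a single-step test, return to 4 µL. Antibody per particle matters too, so cross OD 0.5, 1, 2, 4 and 6 with 0.5, 1, 1.5 and 2 times the minimum salt-stable loading. Some same-antibody strips improve with more gold, so check both directions. Run 1:200, 1:2,000 and healthy sap in duplicate, without premixing, and keep the strongest stable condition with clean blanks.
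3. Get boldness from more capture antibody (1.5 to 2 mg/mL) or a slower membrane.

If that's still too faint, keep the sequential format or find a capture antibody against a different epitope.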